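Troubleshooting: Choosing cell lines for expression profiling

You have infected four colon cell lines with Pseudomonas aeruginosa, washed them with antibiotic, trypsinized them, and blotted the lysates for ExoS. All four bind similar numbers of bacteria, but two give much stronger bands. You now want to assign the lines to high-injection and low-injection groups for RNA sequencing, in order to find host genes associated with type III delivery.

Grouping by band strength could give you genes for bacterial uptake. Lines with equal binding can internalize severalfold different numbers, and trypsin spares ExoS from those bacteria. Total colony counts hide this difference.

On slides infected under the blot's conditions, stain external bacteria, then fix, permeabilize, and stain all bacteria in another color. Those with only the second color are internal. Count each population per cell. If bands follow internal counts, do not label the groups by injection. If uptake is similar or negligible, the grouping is reasonable.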